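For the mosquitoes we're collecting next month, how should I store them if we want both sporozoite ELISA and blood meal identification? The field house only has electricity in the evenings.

Store them dry over silica gel at room temperature, which suits both assays and needs no power.

Kill and identify them on the morning of collection, since host DNA degrades as the meal is digested. Put each in a labelled tube with indicating silica under a cotton plug, then keep the tubes in a shaded, airtight box with more silica, replacing it when it changes colour. They will keep for months. Freeze at minus 20 °C back at the lab.

For fed females, ideally squash the abdomen onto filter paper, dry it fully and bag it with silica, keeping the head and thorax for ELISA under the same number. Clean your tools between specimens.

Avoid ethanol, which can interfere with the ELISA, and any freezer that thaws daily.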